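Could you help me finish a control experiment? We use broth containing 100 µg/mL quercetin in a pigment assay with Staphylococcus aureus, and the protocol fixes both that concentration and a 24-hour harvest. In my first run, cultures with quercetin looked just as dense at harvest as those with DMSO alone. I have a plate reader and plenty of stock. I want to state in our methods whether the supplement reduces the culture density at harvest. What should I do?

A replicated comparison at your one concentration will answer this.

A single dose causes trouble when it is used to declare a flavonol inactive or to put a bound on its minimum inhibitory concentration (MIC). Some flavonols suppress S. aureus over a short range and allow growth again at two to four times the MIC, so those claims require a twofold series over about 8–512 µg/mL. Your protocol fixes the dose and harvest time, and your claim concerns only those conditions. Activity at a lower dose would not change the answer.

1. Prepare broth with 100 µg/mL quercetin and control broth with the same amount of DMSO. Inoculate replicate wells of both from one suspension.
2. Include uninoculated wells of each broth. Quercetin is colored and can precipitate, so it needs its own blank.
3. Incubate under your normal assay conditions and measure OD600 at 24 hours. If the cultures exceed the reader's linear range, dilute samples and blanks equally.
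4. Calculate percent inhibition as 100 × [1 − (quercetin culture − quercetin blank)/(DMSO culture − medium blank)].
5. Repeat with fresh cultures on three separate days. Decide beforehand how large a reduction would matter to the pigment assay, and compare the mean and its confidence interval with that limit.
6. If the repeats support your first impression, write "no inhibition at 100 µg/mL after 24 hours; MIC not determined," and give the estimate alongside it.

Laboratories get quite different results with quercetin, so make this check with the strain and medium you actually use. You do not need a dilution series for the statement you plan to make.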